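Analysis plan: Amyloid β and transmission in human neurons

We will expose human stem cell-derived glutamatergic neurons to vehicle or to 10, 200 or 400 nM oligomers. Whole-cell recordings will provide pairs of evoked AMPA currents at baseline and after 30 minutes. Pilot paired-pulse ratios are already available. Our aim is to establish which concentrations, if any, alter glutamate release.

**Primary outcome.** We will compare evoked phluorin signals with vehicle at each concentration. Imaging will take precedence over the paired-pulse ratio (PPR), which also reflects postsynaptic receptor behavior. Tests will be two-sided and doses will not be pooled, since release may increase at lower concentrations and decline at higher ones.

**Supporting outcome.** Oligomer and vehicle cultures will both receive 100 µM cyclothiazide, starting at least 10 minutes before baseline, with solvent and duration matched. This blocks AMPA receptor desensitization, which, if present at rest, might bias PPR upward and hide enhanced release. We will calculate PPR as mean second response divided by mean first response and compare its change across groups.

**Controls and uncertainty.** The desensitization account lacks replication and may not apply to human neurons. Laboratories also obtain conflicting answers on whether desensitization normally depresses PPR, and cyclothiazide can itself influence release. We will therefore quantify its effect against time-matched cultures without it.

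**Reporting.** Wherever imaging is unavailable, an unchanged PPR will be described as not excluding altered release, however narrow its confidence interval.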